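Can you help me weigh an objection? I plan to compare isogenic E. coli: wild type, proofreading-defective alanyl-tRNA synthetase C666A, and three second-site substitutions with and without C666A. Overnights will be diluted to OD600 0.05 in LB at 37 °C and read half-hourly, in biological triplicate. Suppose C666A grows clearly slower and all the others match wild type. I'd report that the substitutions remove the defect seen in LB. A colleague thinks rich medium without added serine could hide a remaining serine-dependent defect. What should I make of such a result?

The objection has a sensible basis, because alanyl-tRNA synthetase proofreading removes mischarged serine, and extra serine puts more strain on an editing-defective enzyme. To undermine your conclusion, though, LB would have to conceal the defect you say is rescued. Here C666A grows clearly slower in that very medium, which already supplies serine from tryptone and yeast extract. Your assay therefore detects the defect, and the double mutants lose it under identical conditions. The substitutions alone match wild type, which also argues against a general growth boost.

A serine challenge might reveal some remaining sensitivity, but that would tell you how far the rescue extends under greater stress. It would matter for a claim of restored proofreading or normal serine tolerance, and your statement makes neither claim.

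Report it as planned: all three second-site substitutions suppress the C666A growth defect, restoring wild-type growth in LB at 37 °C.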